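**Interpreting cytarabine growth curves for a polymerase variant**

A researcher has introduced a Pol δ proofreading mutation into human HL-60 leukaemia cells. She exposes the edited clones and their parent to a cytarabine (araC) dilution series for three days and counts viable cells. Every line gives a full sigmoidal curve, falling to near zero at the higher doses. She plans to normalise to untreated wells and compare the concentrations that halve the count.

Inhibition requires entry, phosphorylation and then action at replication, so polymerase differences show only after activation. Budding yeast on defined medium lacking thiamine, adenine, uracil and leucine stalls mainly at the first phosphorylation, which is why human adenosine kinase plus deoxycytidine kinase sensitises it to araA and araC.

These human cells already make deoxycytidine kinase, and their curves show that the drug is active. Her usual analysis therefore applies without added genes. Fit relative count = 1/[1 + (dose/IC50)^h], where h sets the steepness, and compare IC50 values across independent clones.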